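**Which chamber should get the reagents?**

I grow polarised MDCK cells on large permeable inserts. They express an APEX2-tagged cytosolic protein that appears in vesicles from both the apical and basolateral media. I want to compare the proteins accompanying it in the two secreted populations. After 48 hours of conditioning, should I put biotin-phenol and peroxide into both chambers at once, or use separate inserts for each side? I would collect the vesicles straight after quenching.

Put them in neither chamber. Vesicles on both sides of the filter are floating in bulk medium, where they can escape detectable biotinylation even though they carry the enzyme and the monolayer labels well. Their low concentration may be why. You could end up comparing two sets of background proteins.

Instead, make separate apical and basolateral pools of untreated medium. Remove cells and debris, concentrate each pool around tenfold on an ultrafilter, and bring the vesicles down with precipitation polymer. Handle each intact pellet as gently as a monolayer. Incubate it in 500 µM biotin-phenol for half an hour, pulse with 1 mM H2O2 for 60 seconds, then quench and wash before lysis.

There is only narrow evidence for this approach, and it does not cover inserts or give a minimum vesicle input. For each side, therefore, check that the streptavidin smear rises above a matched pellet lacking peroxide. If the fusion is faint, look for pellet loss and pool more inserts. Include unlabelled pellets in the pulldown too, because polymer brings down contaminants.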